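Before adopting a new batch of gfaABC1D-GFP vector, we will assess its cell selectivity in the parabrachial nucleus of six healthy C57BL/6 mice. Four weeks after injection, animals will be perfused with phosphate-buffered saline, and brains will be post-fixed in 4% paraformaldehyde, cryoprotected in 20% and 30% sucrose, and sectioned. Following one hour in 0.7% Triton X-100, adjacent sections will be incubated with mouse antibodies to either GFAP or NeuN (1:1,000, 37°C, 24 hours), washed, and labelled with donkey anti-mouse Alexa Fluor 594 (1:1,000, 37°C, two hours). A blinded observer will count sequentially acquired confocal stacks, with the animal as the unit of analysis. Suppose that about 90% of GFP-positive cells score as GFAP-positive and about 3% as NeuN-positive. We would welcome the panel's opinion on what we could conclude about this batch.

You could conclude that this batch is strongly selective for astrocytes in the parabrachial nucleus, with a small amount of apparent neuronal expression, at the dose and interval tested. Provided the six animals agree reasonably well, that supports adopting it.

The main technical question is the use of mouse antibodies on mouse tissue. The anti-mouse secondary can bind endogenous immunoglobulin, which could make cells appear marker-positive. To change the conclusion, that background would have to be bright and associated with a large share of the GFP-positive cells. This is unlikely here. Healthy brain contains very little immunoglobulin, saline perfusion removes most of what is in the vessels, and the barrier should have largely resealed four weeks after injection. The results also provide an internal check, because both sets of sections receive the same secondary. If it were labelling GFP-positive cells by itself, the NeuN sections would score high too. Their 3% leaves little room for background to explain the 90% GFAP figure.

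The rest of the design supports the counts. Staining adjacent sections keeps the two mouse primaries distinguishable, sequential acquisition limits bleed-through, and confocal stacks help separate true colocalization from overlapping cells. Blinded scoring and analysis by animal are both appropriate.

The two percentages come from different sections and need not sum to 100. The roughly 7% unaccounted for is unsurprising, since GFAP labels only part of an astrocyte and is weak in some of them.

Report the batch as giving about 90% GFAP-positive and 3% NeuN-positive cells among those expressing GFP, with the variation between animals, the titre and the injection volume.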